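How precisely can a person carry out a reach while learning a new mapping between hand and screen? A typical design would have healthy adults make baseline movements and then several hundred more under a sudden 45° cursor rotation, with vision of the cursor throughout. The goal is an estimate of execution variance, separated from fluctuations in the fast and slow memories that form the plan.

The customary two-rate analysis assigns each noise source one fixed variance, yet movements become more variable once learning begins. If planning noise actually scales with the fast state, a fit with equal, constant planning variances credits too much to execution and too little to fast planning.

One added parameter, κ, improves the fit. Retain a common planning variance s², and add κ²(m² + P) for the fast process alone. Obtain its mean m and variance P by stepping the model through the perturbation schedule. Estimates filtered from the participant's movements must not be substituted. Provided the scaling is right, expect the error in execution variance to shrink by roughly two fifths, although planning variance will still come out low.

The reason for preferring planning noise is that group-mean lag-one autocovariance increases at onset, whereas extra execution noise would depress it. This does not reveal whether the noise follows the fast state or recent error. Plot group-averaged residual variance and autocovariance in 21-trial windows, and when both increase, report execution variance under both forms of planning-noise scaling.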